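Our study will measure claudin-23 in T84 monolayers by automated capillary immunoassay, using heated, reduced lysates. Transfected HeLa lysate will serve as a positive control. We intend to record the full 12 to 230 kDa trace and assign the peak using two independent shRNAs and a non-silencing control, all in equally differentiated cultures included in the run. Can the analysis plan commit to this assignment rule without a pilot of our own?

Yes. The rule assumes nothing about migration, and the knockdown samples test the assignment within the run itself. A window taken from HeLa would be unsafe: on boiled, reduced blots, claudin-23 runs at 32 kDa in transfected HeLa cells but near 130 kDa in T84, for reasons still unknown. Its capillary position may differ, which the full trace allows for.

We will therefore inspect every peak, select the one reduced by both shRNAs, and report its area, apparent mass and sample preparation.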